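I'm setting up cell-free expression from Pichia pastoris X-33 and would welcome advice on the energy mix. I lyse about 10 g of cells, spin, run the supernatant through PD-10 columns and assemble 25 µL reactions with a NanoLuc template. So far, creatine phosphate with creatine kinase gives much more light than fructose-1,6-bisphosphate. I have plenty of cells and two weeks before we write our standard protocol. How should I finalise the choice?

Your readings reflect both the fuel and what remains in the extract to use it. Creatine phosphate works through the kinase you add. Fructose-1,6-bisphosphate (FBP) works through native glycolysis, and your PD-10 step probably takes away small molecules that this pathway requires.

The most valuable change is therefore to skip that step. Doing so can turn FBP from the loser into the winner, at around double the creatine phosphate yield. This is not widely established, so use your two weeks to check it.

1. Resuspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Bead-beat cold with 0.5 mm zirconia beads, initially for two 15-second cycles. Spin for five minutes at 1,500 g, then ten at 8,000 g.

2. Put only part through a PD-10. Try each fuel at 20 mM in each preparation, with 35% lysate, NanoLuc throughout and no-template controls. This is the comparison that matters most.

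3. In the crude portion, run all eight combinations with and without 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate, in triplicate. Keep only what helps. NAD can cost you yield here, and these additions do not seem to rescue filtered lysate.

4. Vary FBP, magnesium, buffer, nucleotides and potassium in a central composite design, fitting squared and pairwise interaction terms. Start around 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. Give creatine phosphate its own optimisation.

5. Inspect lack of fit and predicted R², then verify the recipes in independently made lysates.

Write crude lysate with FBP into your protocol if it performs at least as well as your best creatine phosphate condition. For any application that requires desalted extract, keep creatine phosphate and kinase.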